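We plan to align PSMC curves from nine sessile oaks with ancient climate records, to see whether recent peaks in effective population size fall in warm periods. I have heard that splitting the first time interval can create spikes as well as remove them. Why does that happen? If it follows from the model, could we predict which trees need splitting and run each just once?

Heterozygosity along a genome reflects when its two copies shared ancestors. PSMC converts this into one population size per interval group, so splitting lets formerly tied sizes vary separately. The derivation stops there: why genomes respond differently is unknown, and spike creation is established only in koalas.

Since you cannot predict, overlay `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` for every oak, varying only `-p`. Taking each tree's least spiky curve is reasonable if you show the others. Assign no climate event to peaks that come and go, and match the records to broad features all three share.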